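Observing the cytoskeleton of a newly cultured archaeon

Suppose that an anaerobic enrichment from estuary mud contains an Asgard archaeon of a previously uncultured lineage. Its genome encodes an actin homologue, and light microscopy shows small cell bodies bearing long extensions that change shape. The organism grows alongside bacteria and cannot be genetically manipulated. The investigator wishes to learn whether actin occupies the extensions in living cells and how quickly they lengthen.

One would ordinarily select a stain by its performance in animal cells, yet closely related probes can behave very differently in Asgard archaea. Original FastAct reveals the bodies and moving protrusions of Ca. Lokiarchaeum ossiferum, whereas FastAct_X and SiR-actin give very little signal. A dark cell is therefore poor evidence that actin is missing.

Begin with original SPY650-FastAct, added to the culture at 1:1,000. Allow three hours or more in an anaerobically sealed chamber of uncoated glass, then record with 640 nm excitation under anoxic gas. Neighbouring bacteria and unstained cells should remain dark. As a further specificity check, treat a separate aliquot with 100–250 ng/ml swinholide A, which in Lokiarchaeum weakens the fluorescence without erasing it.

The preference for FastAct is qualitative and rests on one species. For a new lineage, compare alternatives where material permits, and adopt the lowest concentration that shows extensions still in motion.

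Even moving extensions may be perturbed, since stained Lokiarchaeum protrusions grow at roughly half speed. Obtain natural elongation rates from an unstained portion of the same culture, viewed by differential interference contrast.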